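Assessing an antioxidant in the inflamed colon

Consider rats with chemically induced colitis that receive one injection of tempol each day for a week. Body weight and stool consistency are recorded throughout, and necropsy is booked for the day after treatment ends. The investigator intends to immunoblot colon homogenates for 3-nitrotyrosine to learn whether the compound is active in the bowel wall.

Standard practice is to blot the necropsy tissue, which assumes that nitration preserves a history of protection. It may not. In inflamed mouse skin, tempol suppresses the signal within half an hour, yet the effect disappears by the next day while pathological benefits remain.

Because that timing is unverified in rat colon, run a pilot. Snap-freeze tissue 30 minutes after injection, several hours afterward, and just before the next dose is due, with matched vehicle controls throughout. Establish that colitis raises the signal above healthy levels, then adopt an interval at which suppression appears.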